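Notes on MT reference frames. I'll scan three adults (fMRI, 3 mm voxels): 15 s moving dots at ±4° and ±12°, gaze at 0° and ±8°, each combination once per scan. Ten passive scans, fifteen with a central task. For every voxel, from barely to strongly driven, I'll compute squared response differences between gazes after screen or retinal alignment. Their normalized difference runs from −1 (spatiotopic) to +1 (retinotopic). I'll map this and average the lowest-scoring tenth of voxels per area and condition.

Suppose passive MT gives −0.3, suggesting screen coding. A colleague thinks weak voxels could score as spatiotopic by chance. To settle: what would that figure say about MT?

The figure needs comparing with what noise alone would give. Four positions and three gazes provide twelve responses per voxel, yielding twelve screen-matched pairs and eight retinally matched pairs. In a barely driven voxel, both mean squared differences are noise, so the index centres near zero. With only six to eight degrees of freedom in each, its standard deviation is roughly 0.25. More scans shrink numerator and denominator together, leaving that spread intact.

The lowest tenth of such a distribution averages about 1.75 standard deviations below the mean, or roughly −0.4. If MT contains roughly 100 voxels, with 70 clearly retinotopic and 30 barely driven, the lowest ten are the bottom third of the noisy group and average close to −0.3. Chance plus selection can therefore supply the whole effect. The task condition, with fifteen scans against ten, also has about 18% less noise, which could lift marginal voxels toward retinotopic values and imitate an attention effect.

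The −0.3 is therefore no evidence of screen coding, and most likely reflects the noisy tail of a retinotopic MT. Voxels should be selected by independent response reliability, scan counts matched, and the lowest scorers retested in held-out scans. Truly spatiotopic voxels would stay negative, whereas these will probably return to zero or above.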